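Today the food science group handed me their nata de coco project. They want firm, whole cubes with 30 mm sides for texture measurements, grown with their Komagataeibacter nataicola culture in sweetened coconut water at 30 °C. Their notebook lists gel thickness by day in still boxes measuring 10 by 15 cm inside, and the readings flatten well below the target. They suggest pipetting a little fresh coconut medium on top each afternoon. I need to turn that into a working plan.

Feeding should prolong growth, but I need to think about where the liquid goes. The gel floats and gets heavier. Even a millimetre of medium can put it under, and the cells will then build a new skin at the surface. I could log 30 mm through the wall and harvest a pile of leaves that will never make a cube. So the first gel needs an anchor.

I will use woven stainless steel mesh with openings of about 1 mm. I am tempted by something finer for a tidy underside, but at around 0.2 mm the cellulose just sits on top, and I need it to grow in. Going up to 2 mm would sacrifice more gel when I peel it.

I will sterilise the mesh and hang it from the rim, level and unable to shift, with about 50 mm of room above. Inoculated medium goes in until the meniscus is at the mesh. Once the first gel has formed within it, I will start the afternoon feeds and leave the mesh alone.

The daily volume in millilitres is 0.1 times the area in square centimetres. My area is 150 cm², so 15 mL gives the 1 mm I want. I will measure thickness every day. At a little under 1 mm daily, I should pencil in six weeks, including some excess for trimming. If I see liquid between layers, I will check the grip first and then lower the feed if it keeps pooling.

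Those numbers are only rough guides from K. xylinus in Hestrin-Schramm medium near 28 °C. For this culture I will run small jars with apertures and feeds above and below them, scoring attachment, delamination and cellulose left on the wire. One identically fed jar will have no mesh.

At harvest I will peel, wash and cut from top to bottom. Bonded bands pass, but anything that slides apart under my thumb stays out of the texture measurements.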